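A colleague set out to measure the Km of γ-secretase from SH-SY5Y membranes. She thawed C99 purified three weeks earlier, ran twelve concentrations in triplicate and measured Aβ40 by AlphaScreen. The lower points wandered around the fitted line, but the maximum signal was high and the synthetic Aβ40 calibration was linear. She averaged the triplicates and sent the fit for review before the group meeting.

A trustworthy Aβ reading falls in proportion to dilution of the sample, and this analysis has shown that only for synthetic peptide. Reactions made with frozen C99 can behave differently, apparently because aggregates bridge the beads. The plateau survives, while the low points that determine Km become unreliable. Three weeks of storage makes this a real concern, although the effect rests on qualitative observations from a single laboratory.

She should purify C99 again and begin the titration as soon as it is eluted, neutralized and quantified. She should then promptly read serial dilutions of the reactions, concentrating on the lowest substrate levels. Standards need the same C99 concentration as the samples, ideally under 5 nM, with Aβ still in the linear range.

Only ranges where dilution-corrected concentrations agree within replicate error belong in the fit to v = Vmax[S]/(Km + [S]). If none agree, she needs another fresh preparation, because averaging cannot cancel bias. Testing a thawed aliquot alongside would show whether her stock passes. The present Km should be withheld.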